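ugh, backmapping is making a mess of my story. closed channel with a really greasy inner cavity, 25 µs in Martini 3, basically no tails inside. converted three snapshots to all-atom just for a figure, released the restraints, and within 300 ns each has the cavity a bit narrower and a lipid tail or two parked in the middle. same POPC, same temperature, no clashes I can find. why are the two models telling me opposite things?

My best bet is that they disagree about water. A closed, greasy cavity can narrow and dewet in an atomistic model, letting tails take the space. Martini's water beads each represent four molecules and describe that drying poorly, while the elastic network, if you used one, holds the cavity and its side entrances near their starting shape, which may keep it wet. So 25 µs without tails may only describe that restrained, hydrated structure.

The next candidate is protein relaxation itself, since small helix or side chain movements can open a fenestration once restraints come off. The third is that backmapping left the cavity short of water, so tails filled an artificial void. That produces no clashes, and all three snapshots would share the problem.

Start with the trajectories you have, plotting cavity water count, cavity volume, portal width and tail occupancy against time. Water leaving before tails arrive suggests dewetting, a portal widening first suggests flexibility, and a cavity empty from frame one points to the setup. Check whether it held water in Martini, too.

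If it did, rerun Martini with that water removed and kept out by a repulsive spherical flat-bottomed restraint on water only, sized to dry just the cavity. Use weak backbone position restraints, about 1 kJ/mol/nm², to keep the cavity on the sphere, and match them in a wet control. Tails entering only the dry cavity would implicate hydration, though forced drying can't tell you how often it really dewets.

Then run three atomistic replicas of about 500 ns, built directly from the experimental structure. Hydrate the cavity, keep tails out during equilibration, and release restraints gradually over 20 to 50 ns. If tails still enter, backmapping isn't responsible. Add a matching set with the backbone restrained throughout, to see whether entry needs backbone motion. The cheap reverse test is to martinize a relaxed atomistic frame, start with the cavity clear of lipid, and run 5 to 10 µs. If tails now enter, conformation was the obstacle, and I'd remove elastic bonds across the portals or try a Gō model.

For now, I wouldn't claim that the cavity excludes lipids, though three short runs don't establish occupancy either. Look for unassigned elongated density in the experimental map, and if the disagreement survives these controls, report occupancy as model dependent.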